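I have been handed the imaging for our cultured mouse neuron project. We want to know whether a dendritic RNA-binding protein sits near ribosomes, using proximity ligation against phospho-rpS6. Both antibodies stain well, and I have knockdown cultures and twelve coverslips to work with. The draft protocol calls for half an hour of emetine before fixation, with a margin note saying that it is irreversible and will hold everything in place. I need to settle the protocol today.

Emetine will hold the ribosomes, but my protein could still leave if it needs active translation. Emetine and prolonged, strong cycloheximide can both reduce dots while raising eIF2α phosphorylation, a marker of initiation arrest. I'll start with cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix promptly. That choice rests on one protein in HeLa cells, so I'll compare it with vehicle in our neurons. I'll keep it only if background-subtracted counts roughly match and blots show unchanged phosphorylated over total eIF2α. Otherwise I'll shorten, reduce or drop the treatment.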